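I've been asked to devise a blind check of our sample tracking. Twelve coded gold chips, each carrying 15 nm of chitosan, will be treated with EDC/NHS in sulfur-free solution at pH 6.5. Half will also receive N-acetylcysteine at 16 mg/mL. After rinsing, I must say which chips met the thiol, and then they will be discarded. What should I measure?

Sulfur by XPS is the obvious candidate, and the usual objection, buffer residue, falls away because the solution contains no sulfur of its own.

Still, I'd be using a sum over several possible chemical forms, which exaggerates any single form it is credited to. Sirt4 assays suffer from this when all cofactor breakdown is scored as peptide conversion, though some yields no product. At my concentration, thiol may well displace chitosan and attach to gold. If I were choosing a grafting recipe, I could mistake a stripped chip for a heavily loaded one, and would need to establish film integrity first.

But I'm only asked about exposure. Sulfur on gold and sulfur on chitosan both come from N-acetylcysteine, so either identifies a treated chip. I'll measure total sulfur on all twelve, assign the six high readings to the thiol group, and hand in the list.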